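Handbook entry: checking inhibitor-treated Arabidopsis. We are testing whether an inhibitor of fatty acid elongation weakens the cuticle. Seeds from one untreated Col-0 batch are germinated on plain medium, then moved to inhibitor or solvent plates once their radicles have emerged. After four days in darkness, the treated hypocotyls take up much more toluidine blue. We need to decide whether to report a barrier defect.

Exposure began after germination, in a single seed batch. Seedling staining misleads when leakage is blamed on seed development, a claim that requires staining fully expanded, immature embryos. Here both groups share the same embryonic history, so seedlings are the right material.

1. Flood treated and solvent plates for one minute with 0.05% (w/v) toluidine blue and 0.4% (v/v) Tween 20, keeping exposure equal.
2. Rinse gently, because wounds admit dye.
3. Score both groups and report the extra staining as increased seedling permeability to this dye, since that is what was measured.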